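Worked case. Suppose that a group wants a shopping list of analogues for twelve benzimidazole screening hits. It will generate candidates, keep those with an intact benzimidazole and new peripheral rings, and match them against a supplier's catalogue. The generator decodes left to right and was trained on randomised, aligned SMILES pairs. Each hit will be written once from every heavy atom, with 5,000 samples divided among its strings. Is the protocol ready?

Begin with the even spread of starting points. It treats every region of the input alike, whereas the goal is lopsided: one region must stay and the others must change.

For a model raised on pairs that often agree at the outset, the starting point is unlikely to be neutral. Such a model probably reproduces the head of a sequence and concentrates its alterations in the tail. Moving the start everywhere would then scatter the alterations everywhere.

Here, each string rooted in a peripheral ring risks sheltering that ring and sacrificing the benzimidazole. Outputs without the core fail the filter, so the list is likely to come out short, and the group might decide that few analogues are for sale.

The protocol should instead spend its samples on strings that begin with the core. Rooting at a benzimidazole atom is insufficient, because the traversal can wander into a substituent. Define the core as a query, renumber the atoms at random many times, and inspect the output order of each non-canonical SMILES. Choose one per hit that opens with the core and completes it earliest, and give it all 5,000 samples at temperature 1.2. As the advantage over scattered roots is unmeasured, first compare both schemes on three hits, counting distinct scaffolds that retain the benzimidazole.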